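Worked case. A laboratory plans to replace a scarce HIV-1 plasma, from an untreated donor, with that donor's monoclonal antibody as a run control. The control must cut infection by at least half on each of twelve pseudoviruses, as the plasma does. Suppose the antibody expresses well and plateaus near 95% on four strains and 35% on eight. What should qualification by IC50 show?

Antiretroviral drugs are the usual worry with plasma titres, but this donor takes none. A subtler issue is the rigid cutoff, since criteria shaped around typical positives can reject real, atypical ones. In single-cell analysis, for instance, discarding expression patterns that match no known pathway can erase true variability. Here, eight partial responses will be scored as resistant, which would mislead anyone asking whether antibody and plasma share a specificity.

This laboratory, however, needs a reagent that halves infection. The cutoff is the requirement itself, and a 35% plateau fails it at any dose, whatever epitope is recognized.

Expect IC50 values for four strains and none for the other eight. Run the ordinary qualification, and on that result reject the antibody as a replacement for the full panel.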